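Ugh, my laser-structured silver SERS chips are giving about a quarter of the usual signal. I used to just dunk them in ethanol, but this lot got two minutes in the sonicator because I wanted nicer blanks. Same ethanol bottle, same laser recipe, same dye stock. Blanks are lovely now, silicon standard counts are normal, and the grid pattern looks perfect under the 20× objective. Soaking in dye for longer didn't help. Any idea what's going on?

My bet is that the sonicator shook off your hot spots. Much of the enhancement comes from loosely attached silver nanoparticles redeposited during ablation. They're far too small to see at 20×, so the grid would still look perfect, and losing them also explains the cleaner blanks.

The less likely cause is tarnish, if this lot sat around longer than usual. Fresh chips, used the same day or stored under nitrogen, would fix that.

To tell them apart:

1. Make two fresh chips. Dunk one and sonicate the other for two minutes.
2. Give both the same dye soak and compare about ten spots on each. If only the sonicated chip is weak, you have your answer. If both are strong, suspect storage. If both are weak, check the structuring laser's focus and actual power.
3. If an SEM is handy, look at around 50,000× for missing fluff on the ridges.

For the next lot, try two or three five-minute soaks in fresh ethanol, then dry gently with nitrogen. If the blanks still bother you, sonicate the silver before structuring, and keep finished chips in glass, since plastic and gel boxes can add background peaks.

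The weak chips are probably rescuable by running them through the laser again to deposit new particles.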